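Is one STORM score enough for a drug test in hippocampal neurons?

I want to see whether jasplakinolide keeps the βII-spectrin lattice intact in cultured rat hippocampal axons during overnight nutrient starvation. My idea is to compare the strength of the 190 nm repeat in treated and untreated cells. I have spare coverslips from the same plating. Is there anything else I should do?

Check spectrin coverage too. In NGF-deprived embryonic mouse DRG neurons, 10 µM jasplakinolide preserves periodicity yet leaves some stretches unstained, which scoring only stained regions misses. Whether hippocampal axons do this isn't established, so give healthy spare coverslips drug or vehicle for your planned duration. Co-stain βII-spectrin and βIII-tubulin, select distal axons by tubulin alone, and divide spectrin-positive length by total tubulin length. If the drug lowers that fraction, periodicity misses part of its effect. In that case, report the two separately against vehicle, in both fed and starved cells.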